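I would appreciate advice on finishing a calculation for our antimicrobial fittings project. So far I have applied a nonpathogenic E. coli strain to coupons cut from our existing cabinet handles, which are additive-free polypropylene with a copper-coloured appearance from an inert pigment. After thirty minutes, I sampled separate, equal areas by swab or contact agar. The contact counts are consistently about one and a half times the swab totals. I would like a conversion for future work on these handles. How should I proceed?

Go ahead with a standard recovery calibration. I would hesitate if the cells had been lying on metallic copper, where contact counts can exceed swab counts 100–1,000-fold. That seems to happen because injured bacteria revive on agar but perish during swabbing and elution. Your coupons are inert plastic, and their colour causes no such damage. Ordinary collection losses readily explain your ratio.

First, confirm that the swab totals account for dilution and the fraction plated, and that the contact plates were countable. Keep medium, incubation and drying time matched.

Next, calculate mean log10(contact count) − mean log10(swab count) within each independent run. Average those differences and raise ten to that power. You should get roughly 1.5. Use the variation between runs to put a confidence interval around it.

Finally, multiply future swab totals from these handles by that factor, labelling them as contact-equivalent estimates. Report blanks as below detection, and recheck the factor if you change the swab, organism or material. You need no additional injury experiments for these coupons.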